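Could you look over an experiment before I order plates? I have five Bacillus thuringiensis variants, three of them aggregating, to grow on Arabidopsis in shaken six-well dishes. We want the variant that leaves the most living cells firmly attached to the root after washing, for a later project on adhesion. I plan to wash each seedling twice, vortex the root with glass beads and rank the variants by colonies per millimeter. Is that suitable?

A count like yours comes from whatever survives a series of separations. Lifting the seedling leaves the culture behind, washing takes away free cells and loosely held material, and vortexing releases what remains for plating. The colonies therefore represent the population that held on.

That causes trouble when someone wants the total load that was on the root in the dish. Aggregating B. thuringiensis can form a biofilm thicker than the root itself and lose most of it in handling, so washed roots probably underrate such variants for that purpose. You, however, are asking for cells that stay firmly attached after washing. Anything that slides off is outside your target, however abundant it was and whatever made it let go. Your plan measures the right thing, so run it as follows.

1. Start all five variants at the same cell density on seedlings of the same age, with several independently grown seedlings for each.
2. Harvest them after the same growth period, mixing the order of the variants.
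3. Give each seedling two gentle washes in fresh medium, keeping volume, time and motion constant, because the wash defines what counts as attached.
4. Discard the washes, cut off the shoot and measure the root.
5. Vortex the root with beads in a known volume of sterile saline. Look at a drop under the microscope, and continue if clumps or chains remain, since each would give only one colony.
6. Plate serial dilutions. Multiply the colony number by the dilution factor and by the suspension volume divided by the plated volume, then divide by root length.
7. Compare the variants, taking the variation among seedlings into account.

Adding the washed-off cells back would reward a variant for material that failed your test. Order plates for the roots alone, and take forward the variant with the highest washed-root count.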